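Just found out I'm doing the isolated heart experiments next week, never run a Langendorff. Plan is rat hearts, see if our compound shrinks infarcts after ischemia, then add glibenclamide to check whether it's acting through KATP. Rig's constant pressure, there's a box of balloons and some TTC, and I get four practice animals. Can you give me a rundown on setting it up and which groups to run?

I'd use 20 minutes of stabilization, 30 minutes of global no-flow ischemia and 120 minutes of reperfusion. Randomize hearts to vehicle, compound, compound plus glibenclamide, and glibenclamide alone, budgeting about eight per group. Give compound for 10 minutes before ischemia, with 10 µM glibenclamide starting five minutes earlier, and match DMSO at 0.1% or less. If the compound targets reperfusion injury, give it for the first 15 minutes of reflow instead.

Perfuse at 70 to 80 mmHg with filtered Krebs-Henseleit containing 11 mM glucose and 1.2 to 1.8 mM calcium, gassed with 95% oxygen and 5% CO2 to pH 7.4 at 37°C. Heparinize and deeply anesthetize under your approved protocol, excise into ice-cold buffer, and cannulate within three minutes. Keep the cannula dripping to exclude air, with its tip above the aortic valve.

Insert a bubble-free, water-filled balloon through the left atrium into the ventricle and set diastolic pressure to 5 to 10 mmHg. Reasonable entry criteria are developed pressure above 70 mmHg, rate above 250 and flow of 10 to 20 mL/min. Very high flow suggests an aortic leak. Keep the heart immersed at 37°C throughout ischemia, because even slight cooling protects it.

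Afterwards, partly freeze the heart, cut 2 mm slices, stain in 1% TTC in phosphate buffer at pH 7.4 and 37°C for 15 minutes, and fix in formalin. Measure the pale infarct blinded, aiming for roughly 30 to 50% of the ventricle in controls.

Use one practice rat for cannulation, ideally with experienced help, one for a full run without ischemia, and two for control infarcts. If those are small, check temperature before extending ischemia by five minutes.

Loss of protection with glibenclamide supports KATP involvement, provided it doesn't enlarge infarcts alone. It also reduces coronary flow and sticks to tubing, so record flow and give it a dedicated line. Constant-flow perfusion is a useful follow-up if flow differs substantially between groups.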